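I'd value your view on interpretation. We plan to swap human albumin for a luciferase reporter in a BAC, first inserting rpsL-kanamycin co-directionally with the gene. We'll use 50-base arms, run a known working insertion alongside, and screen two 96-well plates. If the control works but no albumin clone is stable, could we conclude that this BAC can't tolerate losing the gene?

You would be judging the final product by the fate of a stand-in, tested in only one arrangement. A stand-in brings properties of its own, and can fail in cells where the intended construct would be fine. Your intermediate both lacks albumin and carries a cassette facing a particular way, so blaming the deletion could make you discard a feasible reporter.

At human transthyretin, the same cassette gives no stable intermediate along the gene, yet works against it. The reason is unknown, and whether albumin behaves similarly needs testing.

Build both orientations, keeping the arms and exchanging the primers' cassette-binding segments. Check junctions and digests, then retransform and regrow. A stable reversed clone would show that the deletion is tolerated, and you could then exchange its cassette for luciferase in the gene's direction.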